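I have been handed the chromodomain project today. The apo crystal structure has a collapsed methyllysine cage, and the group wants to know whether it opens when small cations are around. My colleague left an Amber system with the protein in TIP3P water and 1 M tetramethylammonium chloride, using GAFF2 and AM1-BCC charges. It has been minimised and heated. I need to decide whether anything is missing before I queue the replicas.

Will the probes stay dispersed at this concentration? I would worry if they were aromatic, because rings near 1 M can stack in simulation even when they carry the same charge. In that case I would check a pilot and, if stacks persisted, put a repulsive dummy atom at each ring centre. But tetramethylammonium is a small aliphatic ion with no ring to stack, so the topology can stay as it is. I will equilibrate, queue the independent replicas, drop the initial mixing period and measure the cage volume as usual.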